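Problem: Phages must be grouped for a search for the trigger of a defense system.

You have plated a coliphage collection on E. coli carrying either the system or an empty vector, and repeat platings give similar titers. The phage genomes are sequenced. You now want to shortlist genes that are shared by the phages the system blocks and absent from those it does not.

Measure how much each phage multiplies in liquid before assigning groups, especially phages that plate normally. Plaques can form despite a reduced yield per infection, and replating repeats that bias. An inhibited phage filed as unaffected could make you strike the real trigger from your list.

1. Bring the defense and empty-vector strains to the same exponential-phase density with identical induction. Verify that expression does not slow growth, since that alone can lower yield.
2. Give both the same dose, starting at 0.001 to 0.01 phage per cell. Add that dose to cell-free medium as the input sample.
3. Shake for roughly three hours. Tune dose and time for each phage with a pilot so that the control amplifies at least a hundredfold. Sample before it levels off, or the inhibited phage may catch up.
4. Remove the cells and titer all samples on one permissive, defense-free strain, so that the system cannot act during counting.
5. Compute R = final titer / input titer and log protection = log10(control R / defense R). Report the mean and uncertainty of at least three biological replicates.

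With a well-amplified control, a defense R near or below one means no net replication. An R above one but reproducibly below the control means partial defense. If the control barely amplifies, adjust the conditions and repeat. Avoid ranking different phages by these values, because cycle times differ and leftover input caps measurable protection.

List both assays together. Treat a phage as inhibited if either clearly shows protection, and reserve "no defense detected" for those negative in both. Then compare genomes.

The case for stronger, steadier effects in liquid comes from a single abortive-infection family in enteric bacteria, so check which assay reveals more for your system. Neither establishes abortive infection. That requires showing that cells given about five phages each still die while releasing few progeny.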